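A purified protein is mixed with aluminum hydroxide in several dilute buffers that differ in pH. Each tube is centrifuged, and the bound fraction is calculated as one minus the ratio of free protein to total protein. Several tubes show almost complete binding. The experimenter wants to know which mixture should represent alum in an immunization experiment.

The bound fraction records only where the protein sits. Antibodies arise from the whole injected suspension, whose charged particles also respond to ionic strength, I = ½Σcz², summed over each ion's final concentration c and charge z. Equal binding therefore need not mean equal potency. Dilute Tris supplies only a few millimolar, and such mixtures can immunize weakly despite excellent binding. Include a candidate with 140 mM final NaCl, recheck adsorption, and select by antibody response across three antigen doses at constant aluminum. Evidence is limited and the mechanism unproven, so keep a low-salt group to check.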